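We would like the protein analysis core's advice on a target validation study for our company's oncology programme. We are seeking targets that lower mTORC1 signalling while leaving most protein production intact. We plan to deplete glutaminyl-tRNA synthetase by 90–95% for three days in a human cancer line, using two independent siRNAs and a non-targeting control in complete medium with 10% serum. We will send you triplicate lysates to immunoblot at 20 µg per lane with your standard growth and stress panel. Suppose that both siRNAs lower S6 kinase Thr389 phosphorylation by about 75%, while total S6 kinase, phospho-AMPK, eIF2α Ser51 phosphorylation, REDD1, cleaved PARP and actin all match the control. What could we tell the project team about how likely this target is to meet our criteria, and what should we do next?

Do I believe that mTORC1 signalling has fallen? Probably, yes. Two independent siRNAs make an off-target effect unlikely, and unchanged total S6 kinase excludes loss of the substrate. The AMPK, REDD1 and PARP results argue against energy stress, REDD1 induction and apoptosis as explanations.

Does normal actin show that protein production is intact? It does not. Actin is long-lived, and loading 20 µg per lane conceals any reduction in protein made per culture.

Wouldn't a shortage of charged glutamine tRNA raise eIF2α phosphorylation? I would expect it to, through GCN2, so the unchanged signal is somewhat encouraging. However, phosphatase feedback can erase that response by day three, and elongation could slow without a sustained rise. Normal levels of short-lived REDD1 are also reassuring, but increased transcription could mask reduced translation.

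Could slower translation itself explain the S6 kinase result? Blocking elongation usually raises Thr389 phosphorylation, which argues against a simple blockade. Yet uncharged tRNA can suppress mTORC1 through GCN2, so I cannot exclude a charging defect.

Might the remaining enzyme be enough? Synthetases often have spare capacity, but nothing here establishes that a dividing cancer cell can lose 90–95% of this one. Complete medium supplies glutamine but cannot replace the enzyme that attaches it to cytosolic tRNA.

What would I tell the team? I am fairly confident that depletion lowers mTORC1 signalling to S6 kinase, but protein production remains unmeasured. Given the enzyme's essential role and the depth of depletion, I judge it somewhat more likely to fail that criterion than to pass, with low confidence.

What would I do next? I would measure synthesis per cell at day three using a short labelled amino acid pulse in complete medium. I would include cycloheximide to define background and rapamycin to show the cost of comparable S6 kinase inhibition, and advance the target only if both siRNAs preserve most incorporation.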